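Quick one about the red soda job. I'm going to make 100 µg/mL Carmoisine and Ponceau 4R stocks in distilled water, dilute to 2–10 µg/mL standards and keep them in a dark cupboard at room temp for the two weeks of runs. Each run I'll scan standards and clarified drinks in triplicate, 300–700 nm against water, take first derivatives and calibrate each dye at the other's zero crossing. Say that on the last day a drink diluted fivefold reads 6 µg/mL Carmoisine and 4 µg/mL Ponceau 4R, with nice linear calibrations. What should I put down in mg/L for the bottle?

The readings are for the diluted drink, so multiply each by five. Since 1 µg/mL is the same as 1 mg/L, no further conversion is needed.

Because this is the last day, it is worth considering whether the standards have faded over the fortnight. If they had all lost the same fraction of their colour, the calibration would still be linear and the drink would read high, so good linearity alone would not settle it. But Carmoisine and Ponceau 4R are sulfonated azo dyes that keep well in water, which is why they work in drinks that sit on shelves for months. Appreciable fading generally takes strong light, heat, harsh pH, oxidants, reducing agents such as ascorbate or sulfite, or substantial microbial growth. Distilled water in a dark cupboard offers little opportunity for any of those, and any loss over two weeks should be small beside your ordinary measurement error. I would not correct for it.

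Both readings also sit comfortably inside your 2–10 µg/mL range, and measuring each dye at the other's zero crossing deals with their overlapping spectra. That gives 6 × 5 for Carmoisine and 4 × 5 for Ponceau 4R.

Put down 30 mg/L Carmoisine and 20 mg/L Ponceau 4R for the bottle, or 50 mg/L combined.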